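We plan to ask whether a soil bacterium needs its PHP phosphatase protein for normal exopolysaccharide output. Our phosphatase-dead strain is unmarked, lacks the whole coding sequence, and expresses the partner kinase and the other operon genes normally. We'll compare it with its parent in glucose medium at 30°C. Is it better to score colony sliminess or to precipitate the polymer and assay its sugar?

Most people would ask about polar effects, but normal expression of the neighbouring genes covers that.

The word that caught my eye was "dead", because disabled things often work just enough to matter. Mouse liver cells with a toxin receptor gene held behind a stop signal can still suffer from prolonged dosing, possibly because the stop leaks. Likewise, a PHP histidine mutant that is inactive on pNPP and phosphopeptides can still dephosphorylate its kinase, which could make catalysis seem unnecessary. A point mutant, preferably at the catalytic arginine, therefore needs testing on the kinase.

But residual activity needs a protein to reside in, and your strain has no coding sequence to make one. It is a true zero, so choose on ordinary grounds. Take the sugar assay, which measures partial changes that the eye misses. Harvest independent cultures at the same growth stage, subtract a medium blank, and normalise to biomass.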